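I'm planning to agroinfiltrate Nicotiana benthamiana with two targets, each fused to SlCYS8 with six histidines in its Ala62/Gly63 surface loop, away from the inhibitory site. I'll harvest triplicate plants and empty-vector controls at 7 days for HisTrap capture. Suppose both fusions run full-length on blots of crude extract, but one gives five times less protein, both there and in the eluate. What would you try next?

The cystatin serves as a stabilising partner, and its histidine loop binds nickel. Could that insertion spoil the fold? An exposed loop away from the inhibitory site should tolerate it, and both fusions carry the same insertion, run full-length and are captured in proportion to their abundance. That makes the tag a poor explanation, so I'd keep it.

Since the fivefold gap is already in the crude extract, it points to how that target accumulates or extracts. I'd blot soluble extract against whole tissue boiled in SDS at 3, 5 and 7 days, and measure transcripts. Insoluble protein calls for a different buffer, an early peak for earlier harvest, and low RNA for P19 or recoding. Otherwise, try another cellular compartment.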